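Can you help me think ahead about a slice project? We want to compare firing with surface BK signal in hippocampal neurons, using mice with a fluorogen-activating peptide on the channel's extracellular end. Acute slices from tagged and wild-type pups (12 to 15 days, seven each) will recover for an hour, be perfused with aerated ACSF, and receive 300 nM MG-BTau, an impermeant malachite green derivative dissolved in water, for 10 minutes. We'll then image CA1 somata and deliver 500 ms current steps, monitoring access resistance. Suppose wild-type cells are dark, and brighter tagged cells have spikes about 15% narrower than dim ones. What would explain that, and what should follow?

I start from the fact that this labelling was developed on cultured cells, where membranes are intact and dye access is even. Slicing damages cells, which could admit dye to internal tagged channels, and dark wild-type cells wouldn't exclude that. But leaky neurons should be depolarised, with broad or absent spikes, so I can't easily get narrower spikes from that artefact.

Does the dye reach deep enough? I estimate roughly a minute to diffuse 50 to 100 micrometres, so ten minutes should suffice for a sparse target. Deeper cells will still look dimmer, so I'd compare similar depths. Maturation also narrows spikes, but it would explain little if the relationship holds within each pup.

My likeliest explanation is therefore that brighter cells carry more surface BK, which speeds repolarisation, while the dark wild-type cells show that labelling depends on the tag. Next I'd apply paxilline, which also blocks the iberiotoxin-resistant channels containing β4. I'd expect it to broaden spikes and reduce the fast afterhyperpolarisation more in bright cells, largely closing the 15% gap. The original difference should be clearest early in each step, before BK inactivates, and bright cells may fire faster initially.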